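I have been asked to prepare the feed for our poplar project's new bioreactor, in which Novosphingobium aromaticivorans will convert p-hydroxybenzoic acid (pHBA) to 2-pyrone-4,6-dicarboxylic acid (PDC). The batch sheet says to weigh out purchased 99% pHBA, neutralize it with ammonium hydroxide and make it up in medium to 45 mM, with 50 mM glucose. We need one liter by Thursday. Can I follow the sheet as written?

My one question is how much ammonium comes in with the substrate. That becomes a problem when alkaline biomass liquor is extracted at pH 2 and dried to an oil. Other acids apparently come along, each needs base, and the neutralized feed can hold around four ammonium ions per pHBA, enough to inhibit conversion.

This batch starts from a bottle of pure acid, though. Nothing else is there to consume base, so the ratio will be 1 and the feed will bring about 45 mM ammonium. An extraction would have nothing to remove. I will follow the sheet.

For one liter, I need 0.045 mol × 138.12 g/mol, or 6.22 g of pHBA. I will suspend it in water, add ammonium hydroxide until it is dissolved and neutral, and make it up with medium and glucose. As usual, I will feed in steps that keep reactor pHBA below 20 mM, since large single doses can convert incompletely. I will look for close to one PDC per pHBA, with no buildup of substrate or protocatechuate.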